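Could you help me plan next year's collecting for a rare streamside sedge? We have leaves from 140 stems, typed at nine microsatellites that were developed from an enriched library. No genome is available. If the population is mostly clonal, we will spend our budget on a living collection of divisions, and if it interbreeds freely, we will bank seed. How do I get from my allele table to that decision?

First establish whether your nine markers are nine loci. Panels built without a genome can cover one site twice. In the *Lecanosticta acicola* panel, MD11 sits within MD1 and MD6 overlaps MD10. Such pairs stay associated despite random mating and could wrongly steer you toward divisions. With nine equally variable markers, one perfect duplicate adds roughly 0.03 to r̄d, the standardized index of association.

1. Clone-correct provisionally, run poppr's `pair.ia`, and cross-tabulate alleles for outstanding pairs. A constant size difference suggests one repeat scored twice.
2. Retain the more reliably scored member of each suspect pair.
3. Return to all 140 stems, redefine genotypes, check that the genotype accumulation curve flattens, and clone-correct afresh.
4. Run `ia` with 999 permutations before and after correction, relying mainly on the latter. Repeat with the partners swapped.

Present the removals as a sensitivity analysis, since association cannot prove linkage. Do not commit your budget on a signal that needs both partners. If association persists, check for mixed lineages before attributing it to clonality.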